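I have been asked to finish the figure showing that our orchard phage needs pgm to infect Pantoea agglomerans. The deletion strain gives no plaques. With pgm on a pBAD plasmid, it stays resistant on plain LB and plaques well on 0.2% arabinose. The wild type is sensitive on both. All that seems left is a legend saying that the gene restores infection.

Before I write that, I notice that induction also fed a sugar to a sugar-metabolism mutant. Arabinose alone can restore infection, even without an obvious bypass or measurable polysaccharide recovery. The wild type, being sensitive anyway, cannot show this.

I will spot phage dilutions on the wild type, empty-vector mutant and complemented mutant, each with and without 0.2% arabinose. If the empty-vector mutant stays resistant on arabinose, pgm gets the credit. If it matches the complemented strain, I need the native promoter instead. Until then, my legend must say that an inducer effect is not excluded.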